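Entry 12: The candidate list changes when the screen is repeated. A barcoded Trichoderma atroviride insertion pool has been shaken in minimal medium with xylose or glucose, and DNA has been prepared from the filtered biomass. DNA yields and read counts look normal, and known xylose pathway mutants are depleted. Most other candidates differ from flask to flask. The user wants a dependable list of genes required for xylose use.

**Likely cause:** Suspect the culture format. Submerged mycelium can give replicate fitness correlations close to 0.1 even when positive controls work. Fused, unmixed hyphae may preserve chance differences in early growth, although this mechanism is unconfirmed.

**Fix:** Start and finish with conidia on agar.

1. Collect fresh spores from supplemented rich agar and keep a reference aliquot.
2. Inoculate replicate minimal plates containing 1% xylose, plus matched 1% glucose plates to screen out general sporulation defects.
3. Allow about 84 hours at 28 °C, then collect, mix, and sequence each replicate's new conidia.
4. Take the gene average of barcode log2(final/reference relative abundance). Demand fitness below −1.5 and fitness/standard error below −3 relative to both the aliquot and glucose.

**Verification:** Look for correlations of roughly 0.6 and continued depletion of pathway mutants. Experience with this fix is limited, so try it at small scale. Extra reads, inoculum, or flasks are untested alternatives.

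**Exceptions:** Plates are unsuitable if the treatment blocks sporulation or the question concerns submerged growth itself.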